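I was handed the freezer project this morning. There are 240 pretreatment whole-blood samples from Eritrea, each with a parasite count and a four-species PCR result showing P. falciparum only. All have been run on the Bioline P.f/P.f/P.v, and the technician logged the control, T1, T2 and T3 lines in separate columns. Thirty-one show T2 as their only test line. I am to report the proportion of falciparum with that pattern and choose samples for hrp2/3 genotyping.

Can I call those 31 falciparum? T2 alone is a problem when the species is unknown and P. malariae or P. ovale could be in the blood. That line is meant for falciparum pLDH, but it can react with both, and a lone T2 seems to be their usual result. With unconfirmed clinic tests, I would enter "malaria positive, species unresolved" and keep them out of the falciparum total. Laboratories disagree about this cross-reaction, so the check is to compare line patterns with PCR species.

Here I already have that comparison. Every sample was tested for all four species, and only falciparum was found. The ordinary reading stands, and these are falciparum infections with a negative HRP2 line. I have nothing to recode and no reason to repeat the speciation.

My plan is as follows.

1. I will confirm that every cassette had a control line and repeat any invalid tests.

2. Assuming all are valid, I will report 31 out of 240, or about 13%, with a binomial confidence interval. Samples negative on both falciparum lines get their own row.

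3. I will look at the parasite counts for all T1-negative samples, because low antigen levels can leave that line blank even when the genes are intact.

4. I will send the 31, along with any other T1-negative samples, for hrp2 and hrp3 PCR, adding some T1-positive samples as controls.

5. I will require single-copy falciparum genes to amplify before accepting a missing product as a deletion. Otherwise, scarce or degraded DNA could fool me.

6. I will report confirmed deletions separately from the line pattern, stating the denominator for each.

Until the genotypes come back, the label will be "P. falciparum, HRP2 line negative, suspected deletion". I can start pulling tubes this afternoon.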